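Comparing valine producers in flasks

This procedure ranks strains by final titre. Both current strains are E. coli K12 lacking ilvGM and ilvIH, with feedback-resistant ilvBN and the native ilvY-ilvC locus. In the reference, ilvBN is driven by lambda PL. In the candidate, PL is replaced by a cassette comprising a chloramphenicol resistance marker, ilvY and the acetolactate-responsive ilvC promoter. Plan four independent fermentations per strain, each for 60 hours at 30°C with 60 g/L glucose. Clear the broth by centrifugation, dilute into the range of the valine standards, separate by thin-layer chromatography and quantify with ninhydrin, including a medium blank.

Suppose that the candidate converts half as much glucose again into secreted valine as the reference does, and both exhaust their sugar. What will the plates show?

Ninhydrin responds to amino groups, so the identity of the signal rests on where the spot runs. Ammonium and other amino acids can also contribute colour, and the medium blank cannot reveal compounds made by the cells. Alanine and glutamate, however, run behind valine in the usual solvent systems, while leucine runs ahead. A close neighbour such as methionine would have to accumulate at a substantial fraction of the valine titre to hide or mimic a 50% difference. That is unlikely in strains whose engineered flux leads to valine, probably at grams per litre. If the candidate had no advantage, the valine spots would look alike.

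Overloaded spots could compress a real difference, because colour stops rising in proportion to amount. Dilution into the range of the standards deals with this, and a 1.5-fold difference is comfortably larger than the roughly 10% error expected from careful quantitative TLC.

The cassette also adds a second copy of ilvY, so extra activator might contribute to the improvement, for example through native ilvC. IlvY represses its own expression and needs inducer to activate transcription, which limits the likely dosage effect. More importantly, even a large effect would only change the explanation for the extra valine. The procedure ranks strains by titre, and that ranking would hold.

The plates should therefore show a spot at the valine position for both strains, with the candidate's stronger at equal dilution and corresponding to about 1.5 times the reference titre after calibration. Both consume the same 60 g/L of glucose, so with comparable final volumes the yield ratio becomes the titre ratio. As an illustration, 6 g/L in the reference would mean about 9 g/L in the candidate. The blank should show little or nothing at that position, and the candidate will correctly rank first.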